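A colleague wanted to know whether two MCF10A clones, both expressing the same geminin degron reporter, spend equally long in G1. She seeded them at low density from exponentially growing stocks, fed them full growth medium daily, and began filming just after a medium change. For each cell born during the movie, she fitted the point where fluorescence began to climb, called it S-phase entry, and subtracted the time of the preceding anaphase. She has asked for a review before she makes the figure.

Her approach is sound. The thing to establish in a review like this is the history of the cells, because the reporter reads out APC/C-Cdh1 inactivation and only indirectly indicates replication. When MCF10A cells return from mitogen starvation, EdU incorporation in that first cycle becomes detectable roughly an hour after the reporter turns on, and entry times need a calibrated offset.

The medium change before filming might look like such a release, but it replaced full medium with full medium on cultures that were already proliferating. Neither clone was starved. In cycling cells, onset and the start of replication roughly coincide, so she should finish the analysis as she began it.

1. Keep cells whose birth was filmed early enough to allow a long follow-up, using the same cutoff for both clones, and record each anaphase time.
2. Measure nuclear reporter intensity, subtract background, and discard tracks that jump between neighbors.
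3. Fit F(t) = a + b·t + c·max(0, t − t0) to the stretch surrounding the start of the sustained climb. Here a is the baseline level, b is its drift, and c is the extra slope after the onset, t0.
4. Apply identical fitting rules to both clones, since a change of detector can shift t0 and imitate a biological difference. Inspect some fits from each by eye.
5. Compute G1 length as t0 minus anaphase time, with nothing added.
6. Count cells that never turn the reporter on and report them alongside the others, so that slow cells do not silently disappear.
7. Summarize each clone within each biological replicate, and compare the clones across replicates.

The legend should say that G1 was measured from anaphase to reporter onset in continuously cycling cells. Adding the hour appropriate to starved cells would only overstate G1 in both clones. The figure can go ahead.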